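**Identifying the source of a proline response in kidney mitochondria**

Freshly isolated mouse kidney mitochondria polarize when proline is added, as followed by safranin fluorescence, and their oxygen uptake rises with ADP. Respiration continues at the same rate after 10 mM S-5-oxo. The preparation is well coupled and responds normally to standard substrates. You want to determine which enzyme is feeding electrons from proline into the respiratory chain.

**Likely cause.** Proline dehydrogenase (ProDH) remains the leading candidate. This dose of S-5-oxo inhibits proline respiration in mouse liver mitochondria, but kidney respiration is largely indifferent to it. Tetrahydro-2-furoic acid (THFA) acts in both and is the appropriate next test.

**What to do.**

1. Start fresh chambers with 5 mM proline and 2 mM ADP. Exclude glutamate, malate and succinate, which obscure proline's own contribution.
2. Compare vehicle with 2, 5 and 10 mM THFA, looking for progressively slower respiration. Do not vary proline, as it competes with THFA.
3. Try your S-5-oxo solution on liver mitochondria. Inhibition there shows that the stock works.
4. Return to the safranin assay. Polarization through ProDH should withstand rotenone and atpenin A5, collapse with myxothiazol, and respond to THFA.
5. For direct confirmation, combine 0.25 mg mitochondria, 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate at pH 7.4. Prepare tubes without inhibitor and with equal doses of each compound, and hold them at 25 °C for 30 minutes.
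6. Stop with half a volume of 10% trichloroacetic acid, and add a tenth volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. After 30 minutes, measure absorbance at 440 nm against a blank lacking proline. Divide by (2.58 × path length in cm) to obtain product in mM.

**Interpretation.** If THFA inhibits and the polarization pattern fits, assign the response to ProDH despite the failure of S-5-oxo. That failure is unexplained and has been documented by just one laboratory. Less proline or a longer exposure might reveal some inhibition, which you can test in separate runs.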